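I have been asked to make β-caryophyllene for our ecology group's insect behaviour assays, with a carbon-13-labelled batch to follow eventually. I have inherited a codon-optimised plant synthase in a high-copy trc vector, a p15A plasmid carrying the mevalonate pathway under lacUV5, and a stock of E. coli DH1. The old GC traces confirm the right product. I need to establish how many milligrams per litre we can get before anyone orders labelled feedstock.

My first job is to reclone the synthase under T7 on a ColE1-type backbone and obtain DH1(DE3), since ordinary DH1 cannot transcribe from that promoter. The moderately expressed pathway plasmid can stay.

It would be quicker to measure the inherited strain and budget from that. But trc can leave even an optimised gene underexpressed, so farnesyl diphosphate (FPP) backs up and inhibits mevalonate kinase. I could end up buying expensive carbon for cells that cannot finish converting it.

I should promise nothing yet. The swap can give about three times the product, or only a fifth more, and too few synthases have been examined for me to predict how this plant enzyme will respond.

I will therefore grow both promoter versions in DH1(DE3) with the same pathway plasmid, try several IPTG concentrations and sample daily for three days. I will also measure soluble synthase and FPP. If FPP remains high under T7, I will look at folding or slow catalysis. If it is low with no extra product, I will look at supply or burden. Medium work comes afterwards.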